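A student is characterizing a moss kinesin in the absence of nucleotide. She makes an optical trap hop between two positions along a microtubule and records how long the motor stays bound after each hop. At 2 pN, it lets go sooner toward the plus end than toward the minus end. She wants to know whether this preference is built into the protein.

**What would most people try first?**
They would collect more lifetimes and discard the earliest releases.

**Why is that insufficient?**
A hop loads the bond at thousands of pN/s, which may change how it breaks and create the asymmetry. Filtering cannot undo that. Whether this kinesin is affected needs testing.

**What should she do?**
She should ramp from zero force at 5–6 pN/s in both directions. Measured loading rate times rupture-force density, divided by the surviving fraction, gives the release rate at each force. Disagreement with her hop rates means the asymmetry is protocol dependent.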